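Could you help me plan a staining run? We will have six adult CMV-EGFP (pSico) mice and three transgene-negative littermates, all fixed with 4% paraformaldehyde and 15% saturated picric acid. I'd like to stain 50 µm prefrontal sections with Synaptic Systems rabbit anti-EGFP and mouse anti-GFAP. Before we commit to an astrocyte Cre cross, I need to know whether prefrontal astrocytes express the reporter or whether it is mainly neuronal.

The green in your images will depend on both how much EGFP a cell contains and how well the antibody detects it. In your preparation, routine staining gives many bright neurons but faint astrocytes, which could wrongly put you off the cross. Heating strengthens astrocytic staining considerably.

Block, then heat for 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, and add your primaries. Give the littermate sections identical heating, staining and imaging. Base the breeding decision on how many heated astrocytes exceed that control.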